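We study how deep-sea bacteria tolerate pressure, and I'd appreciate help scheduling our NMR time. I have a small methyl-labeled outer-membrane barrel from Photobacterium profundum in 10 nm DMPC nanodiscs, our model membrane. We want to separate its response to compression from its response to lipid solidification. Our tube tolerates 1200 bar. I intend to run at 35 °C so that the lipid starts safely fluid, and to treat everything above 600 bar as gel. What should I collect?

That schedule could make your protein look indifferent to gelation when its membrane had hardly gelled at all. Your 600 bar boundary belongs to empty discs. With a barrel inside, there is room for only about four rings of lipid. Simulations indicate that the inner two stay disordered to accommodate the protein, while ordering farther out is delayed. Allow for an extra 600–650 bar, comparable to a 10 °C drop in melting temperature.

1. Predict the midpoint with P ≈ s(T − Tm) + ΔP. Use s ≈ 60 bar/°C, a protein-free melting temperature Tm ≈ 25 °C, and ΔP ≈ 600–650 bar. At 35 °C, it lies at or beyond your tube's limit.
2. Run at 25 °C instead. This is the change that matters most. Loaded discs should still begin fluid, and their midpoint should fall about halfway up your range.
3. Collect one-dimensional proton spectra of loaded and empty discs roughly every 100 bar, allowing 15 minutes to settle. Find the sigmoidal inflection in acyl-chain intensity, bearing in mind that empty discs will already be near theirs at ambient pressure. Cool the loaded sample if its signals stay strong with no inflection, and warm it if they begin weak.
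4. Repeat a few degrees warmer, which should raise both midpoints and make their separation easier to measure. Also run discs made from a low-melting unsaturated analog, which should show no inflection. Gradual signal loss alone is insufficient evidence.
5. Classify your spectra using the loaded discs. Beyond their transition, report gelled outer lipid and a probably fluid-like layer beside the barrel. State that this distinction relies on simulations without a scaffold, since NMR averages all the lipids.
6. Compare the methyl signals with that curve. Gelation can broaden lipid-facing methyls and give buried ones a second, slowly exchanging peak, so check for transferred population before invoking relaxation.

The starting numbers reflect one protein, lipid and disc size. Your offset may differ in magnitude or sign, so trust step 3 over the prediction, and don't extend the formula outside 25–35 °C.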